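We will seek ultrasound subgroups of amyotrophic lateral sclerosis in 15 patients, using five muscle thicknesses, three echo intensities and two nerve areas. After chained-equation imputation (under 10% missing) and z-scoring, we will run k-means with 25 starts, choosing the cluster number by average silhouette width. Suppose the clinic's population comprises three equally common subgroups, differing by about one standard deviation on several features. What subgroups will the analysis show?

K-means works best on compact, well-separated groups with enough members to locate their centres. Silhouette selection likewise relies on points being clearly closer to their own group than to the next. Here there are about five patients per subgroup in ten dimensions, so the separation needs checking.

Suppose, roughly, that two subgroups differ by one within-group standard deviation on four features, with independent noise. Their centres are two units apart. Two patients in the same subgroup are typically about the square root of 20, or 4.5 units, apart, while patients in different subgroups are about the square root of 24, or 4.9 units, apart. Even the correct labels would give a silhouette of only around 0.1 or less. With 15 patients, chance groupings will readily score better. The 25 starts help find the tightest partition of this sample, but cannot make it the true one, and the modest imputation is a minor issue by comparison.

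Correlation among features adds a second difficulty. Five muscle thicknesses tend to move together with body size and wasting, often with echo intensity moving the opposite way. Z-scoring leaves that shared axis intact, and k-means tends to cut it in two. Silhouette width is also undefined for one cluster, so the procedure will return subgroups even if none exist.

The analysis is therefore unlikely to recover the three real subgroups. The likeliest output is two weakly separated clusters, resembling thinner, brighter muscles versus better-preserved ones, or else several tiny clusters shaped by unusual patients. Even if three are selected, their membership will probably mix the true groups and shift when a patient or two is removed. The result should be treated as exploratory and compared with silhouettes from unclustered data having the same covariance. Reliable recovery would probably need hundreds of patients, with the number set by simulation, and individual assignments would still overlap.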